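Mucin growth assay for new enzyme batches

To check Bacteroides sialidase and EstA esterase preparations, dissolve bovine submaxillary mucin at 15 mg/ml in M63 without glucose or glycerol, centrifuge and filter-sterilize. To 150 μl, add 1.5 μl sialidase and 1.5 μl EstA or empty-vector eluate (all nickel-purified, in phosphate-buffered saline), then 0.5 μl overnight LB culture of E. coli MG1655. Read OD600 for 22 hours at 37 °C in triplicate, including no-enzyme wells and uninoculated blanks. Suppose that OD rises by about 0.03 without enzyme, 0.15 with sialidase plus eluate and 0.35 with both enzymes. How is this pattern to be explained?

MG1655 can catabolize free sialic acid but lacks a sialidase to remove it from mucin. Much of the sialic acid in bovine submaxillary mucin is O-acetylated, which hinders Bacteroides sialidase. At roughly 10% sialic acid by mass, the medium holds about 5 mM, enough for an OD rise of a few tenths.

Other nutrients could conceivably mimic this release. However, the LB is diluted 300-fold, and it and any directly usable mucin components are already represented in the no-enzyme rise of 0.03. Each enzyme preparation contributes only 1% of the volume, in a buffer without a carbon source, and the empty-vector eluate matches the EstA addition for purification carryover. Explaining the gains would require the stocks to contain usable nutrients at tens of milligrams per millilitre, which is unlikely.

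Acetate liberated by EstA is another possible food. Each acetyl group supplies only two carbons, against eleven in sialic acid, so a few millimolar would add roughly a few hundredths of an OD unit. It may contribute, but is unlikely to explain the extra 0.20. An EstA-only well would measure that share.

The pattern therefore indicates that both batches are active and cooperate. Sialidase alone releases the accessible, mainly non-O-acetylated sialic acid, giving about 0.12 above background. EstA removes blocking O-acetyl groups, allowing sialidase to release more and raising growth to about 0.32 above background, probably with a small contribution from acetate.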